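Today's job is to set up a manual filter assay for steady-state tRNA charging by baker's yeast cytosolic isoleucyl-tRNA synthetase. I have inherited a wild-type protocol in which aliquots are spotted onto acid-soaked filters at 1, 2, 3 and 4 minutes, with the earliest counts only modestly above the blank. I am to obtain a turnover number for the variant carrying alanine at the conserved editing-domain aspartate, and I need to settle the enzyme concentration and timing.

If I copy the protocol, my early counts may disappear into the blank. The editing site is far from where charging happens, but this replacement can still cut turnover severalfold. I should prepare for about a quarter of the usual signal.

I will keep the active enzyme concentration the same and run a pilot at 1, 2, 4, 8, 12 and 20 minutes, which covers unchanged through fivefold slower charging. Wild type and a blank without enzyme will run alongside. Turnover is the initial linear slope divided by active enzyme concentration, and doubling the enzyme should double that slope. A low value need not mean a bad preparation.

I cannot call any slowdown a transfer defect, because product release may set the pace. Nor can I declare transfer intact because it is in the *E. coli* mutant. It can slow elsewhere, though direct evidence is limited to one orthologue. Settling that would take a separate rapid-quench measurement with preformed adenylate and limiting labelled tRNA, again timed to allow for a slower enzyme.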